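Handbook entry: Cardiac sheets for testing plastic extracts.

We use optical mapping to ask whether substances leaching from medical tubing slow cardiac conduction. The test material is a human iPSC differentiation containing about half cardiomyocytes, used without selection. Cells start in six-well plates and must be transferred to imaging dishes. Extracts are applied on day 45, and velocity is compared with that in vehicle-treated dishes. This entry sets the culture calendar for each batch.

1. Transfer cells on day 15, or within days 12-18 once beating is coordinated. After roughly day 20, dissociated cells may reconnect poorly, mimicking toxicity.
2. Age them in the imaging dishes until day 45. Always allow at least 10 days, because conduction recovers slowly. Resting may not rescue a late transfer.
3. Use one transfer day for every treatment, since age at dissociation matters separately from age at recording.
4. For new lines, compare transfers on days 14, 18 and 24, mapping at one age, because evidence for the boundary is limited.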